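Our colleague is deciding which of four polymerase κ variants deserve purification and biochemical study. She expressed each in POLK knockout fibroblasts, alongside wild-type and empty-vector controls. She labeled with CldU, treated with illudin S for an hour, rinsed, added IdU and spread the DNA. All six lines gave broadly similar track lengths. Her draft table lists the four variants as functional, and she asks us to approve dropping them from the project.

The table cannot support that decision, because the empty vector would also count as functional. The likely trouble is when she added IdU. Illudin S requires metabolic activation, and replication continues to deteriorate for hours after the drug is removed. An inactive variant could easily pass such an early test.

She should repeat the experiment with 25 µM CldU for 30 minutes, a wash, and 50 ng/ml illudin S for one hour. After washing again, she must leave the cells for three hours without drug or label before giving 250 µM IdU for 30 minutes. This wait is the essential change, and it is worth losing adjacent tracks for. She should measure each color separately and divide the IdU median by the CldU median, with identically timed vehicle controls for every line.

Three hours is not an established optimum, so she should first try zero, one and three hours and take the shortest gap that clearly distinguishes empty vector from wild-type rescue. Only then can she see which control each variant resembles and choose proteins to purify.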